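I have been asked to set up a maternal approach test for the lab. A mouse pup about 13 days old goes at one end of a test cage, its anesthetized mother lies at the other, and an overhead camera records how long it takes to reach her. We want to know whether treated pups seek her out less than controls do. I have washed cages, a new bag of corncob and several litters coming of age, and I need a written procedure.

Above all, I must put some of each litter's own soiled bedding into the test floor. For a standard cage, I will mix 30 cc with 100 cc of clean corncob and spread it evenly, so that no patch competes with the mother.

Using only fresh corncob looks like good odor control, but most pups may freeze on it, probably because the surroundings are unfamiliar. The mother's scent alone may not get them moving. Latencies would then pile up at the cutoff, hiding a treatment effect or making fear look like weak attachment.

That means reserving enough bedding for every trial, taken from the same spot and at the same interval after cage change for all litters. Between pups I will empty, clean and dry the cage, then lay another portion of that litter's mixture. The mother and waiting pups stay warm throughout.

The ratio is only a working starting point, so I will pilot five-minute trials with untreated pups from several litters, scoring immobility separately. If they freeze, I will revisit the bedding before adding time.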